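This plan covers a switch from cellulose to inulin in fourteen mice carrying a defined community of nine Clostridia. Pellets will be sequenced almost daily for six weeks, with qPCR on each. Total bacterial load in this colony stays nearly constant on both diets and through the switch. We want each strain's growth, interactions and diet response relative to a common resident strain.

We will use the ordinary log-ratio Lotka-Volterra model with ridge penalties. Its growth rates become a concern when total load varies widely, since they can then lose agreement with an absolute fit, a behavior known only from a single mouse dataset under antibiotics. Our load is nearly constant. The variance of load divided by its mean will therefore lie far below the informal warning level of 1, and the model's constant-load assumption suits the experiment.

The reference will be the consistently detected strain with the flattest log proportion. Daily changes in each log-ratio will be regressed on an intercept, the strain proportions and an inulin indicator, giving relative growth, interactions and diet effects.

As in any such analysis, we will confirm that signs and ranks withstand dropping mice and varying penalties. We will also compare each class with an absolute ridge fit from the qPCR totals, after subtracting the reference's parameters. All three classes, growth included, will be reported and interpreted on passing those routine checks.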